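Is the mouse that stays longest on an accelerating rod the best coordinated? It may not be, because time to fall includes both walking and clinging on as the rod turns. A strain that clings readily can win without walking any better. Whenever two things contribute to one number, an excess of either looks the same.

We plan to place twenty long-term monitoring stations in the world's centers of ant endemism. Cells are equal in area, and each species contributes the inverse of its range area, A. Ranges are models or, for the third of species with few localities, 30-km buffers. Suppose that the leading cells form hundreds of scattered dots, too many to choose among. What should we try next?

This ranking also blends two contributions, so a place can lead on the unwanted one alone.

| Part | Rod test | Ant map |
|---|---|---|
| Score | Time to fall | Sum of 1/A |
| Intended property | Coordination | Narrow ranges |
| Extra contributor | Clinging | Barely recorded species |
| False winner | Tenacious strain | Collecting site |

Many dots probably mark the only known localities of more widespread ants, and stations there would miss real endemism.

Walking and clinging can be timed separately, whereas one record cannot separate rarity from ignorance. The remedy is therefore to restrain the weights, on a scale much greater than a buffer. A single-buffer species outweighs one covering 100,000 km² by 35 times, and a minimum area of two buffers still leaves 18 times. Using 1/(A + 60,000 km²) leaves 2.5.

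Begin with that rule of thumb, then try constants from 5,000 to 120,000 km². Keep the smallest at which most dots around collecting sites disappear while small, well-surveyed centers survive.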